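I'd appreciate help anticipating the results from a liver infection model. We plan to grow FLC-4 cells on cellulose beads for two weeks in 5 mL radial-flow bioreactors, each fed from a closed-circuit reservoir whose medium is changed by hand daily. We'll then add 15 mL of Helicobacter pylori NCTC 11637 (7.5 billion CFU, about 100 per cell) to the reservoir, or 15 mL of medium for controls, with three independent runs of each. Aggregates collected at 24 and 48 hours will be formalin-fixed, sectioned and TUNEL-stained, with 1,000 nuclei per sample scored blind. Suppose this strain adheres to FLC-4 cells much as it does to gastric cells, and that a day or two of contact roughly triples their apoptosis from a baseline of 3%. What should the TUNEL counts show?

Let's follow the bacteria from the reservoir and ask whether we lose them before sampling. The circuit is closed, so anything that misses the cells comes round again. The first medium change removes free bacteria, but by then they have had many hours to attach, and we are assuming they adhere well. Flow gentle enough to leave aggregates on beads is unlikely to strip them. Starting at 100 per cell, we would need very poor attachment to lose the exposure, although buried cells may get less contact.

Next we ask what else the addition does. Fifteen millilitres dilutes the conditioned medium, but controls receive the same volume, along with the same cellulose, flow and feeding. One difference is that liver cells can release urea, which bacterial urease converts to ammonia. We would probably need several millimolar sustained to add much death, and modest urea production by a hepatoma line, with daily medium changes, makes that unlikely to dominate.

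Could processing create the signal? Fixation and sectioning through beads can affect TUNEL background, but they do so in both arms. Degraded bacterial DNA could label only in the infected arm, yet it would form tiny specks that we would hardly score as liver cell nuclei. Neither should create or conceal a difference of 60 nuclei per thousand.

We should expect roughly 30 positive nuclei per 1,000 in controls and roughly 90 per 1,000 in infected aggregates. The rise may be incomplete at 24 hours, but should be about threefold by 48 hours.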